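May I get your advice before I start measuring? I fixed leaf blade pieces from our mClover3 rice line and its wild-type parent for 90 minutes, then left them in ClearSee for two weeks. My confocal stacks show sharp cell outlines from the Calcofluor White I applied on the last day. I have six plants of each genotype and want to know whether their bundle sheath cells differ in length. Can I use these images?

Yes, go ahead with those stacks. Short fixation matters when you need fluorescence from a sensitive protein after ClearSee. To count mClover3-positive cells, you would have needed scraping and three hours of fixation under cycled vacuum. Your outlines come from a wall dye added afterwards, so any loss of mClover3 leaves your measurement unaffected.

Hide the genotype labels, choose comparable veins and blade positions, and measure each complete cell from end wall to end wall. Average within plants, then compare the two sets of six means and give a confidence interval for the difference.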